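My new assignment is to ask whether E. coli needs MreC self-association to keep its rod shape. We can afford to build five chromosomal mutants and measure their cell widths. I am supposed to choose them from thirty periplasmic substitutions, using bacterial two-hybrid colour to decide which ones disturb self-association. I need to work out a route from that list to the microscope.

The imaging can only be as useful as the five alleles I choose. If I select with full-length fusions, I risk throwing out the ones I want, because some MreC mutants give wild-type colour at full length and little or none as separate domains. Native partners might be covering the defect, though that idea hasn't been tested. Either way, I should select with the domain.

1. I'll clone residues 33–367 into the T18 and T25 vectors, leaving off the anchor and adding no signal peptide. Cytoplasmic expression is intentional. Each substitution goes into both plasmids.

2. I'll co-transform BTH101 and spot on selective LB containing 40 µg/mL X-gal and 100 µM IPTG. The plates stay overnight at 30°C, with the wild-type domain and empty vectors for comparison.

3. I'll immunoblot the white and pale variants. A degraded fusion tells me nothing about contact, and an intact band still leaves misfolding open.

4. I'll move the candidates into full-length, cysteine-free MreC carrying L108C. Many mutants don't keep their phenotype in this background, so I must compare each with its original version, using plasmid copies before we commit to chromosomal strains.

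5. For those that behave consistently, I'll treat cells with 200 µM bismaleimidoethane for 15 minutes on ice and quench with 28 mM β-mercaptoethanol. From a blot I'll calculate dimer divided by dimer plus monomer, and compare that with the L108C-only parent.

Less dimer can reflect separation of the subunits or a changed shape, so I'll describe any width defect as accompanying altered self-association. I also won't call a position irrelevant just because its spot stays blue, as some MreC mutants are positive in both formats.

The five places will go first to alleles whose domains lose signal but remain intact, and whose full-length proteins crosslink poorly.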